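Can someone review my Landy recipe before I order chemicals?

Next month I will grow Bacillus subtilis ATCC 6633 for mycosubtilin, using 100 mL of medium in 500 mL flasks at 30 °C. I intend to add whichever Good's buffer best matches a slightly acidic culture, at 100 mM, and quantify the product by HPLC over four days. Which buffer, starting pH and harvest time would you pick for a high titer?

Order MOPS. Add 20.9 g/L of the free acid, which is 2.09 g per flask, and adjust the medium to pH 6.5. That start yields more mycosubtilin than pH 7.0.

Matching by pKa would lead you to MES, and at 100 mM that would leave you with only about a sixth of the titer MOPS gives. Different pH drift may account for some of the gap, but the MES reagent suppresses production at a fixed pH too. With MOPS, your pH will move by just under one unit, slightly more than with MES. That is well worth accepting.

A workable way to time the harvest is to quantify mycosubtilin and surfactin separately through all four days. In MOPS medium started at 6.5, mycosubtilin holds up during stationary phase, while surfactin rises sharply after about two days and can overtake it. A total lipopeptide figure would hide that change.

The buffer matters most, so leave MES off the order and run your flasks in 100 mM MOPS from pH 6.5.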